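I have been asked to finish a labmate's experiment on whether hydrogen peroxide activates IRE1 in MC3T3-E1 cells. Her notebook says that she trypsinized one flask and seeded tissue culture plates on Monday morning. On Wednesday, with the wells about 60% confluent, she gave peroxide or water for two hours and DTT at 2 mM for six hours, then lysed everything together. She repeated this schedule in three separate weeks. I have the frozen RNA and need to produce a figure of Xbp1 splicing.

My first question is whether the water wells represent resting cells. With this line, they would not if they had been collected soon after a split. MC3T3-E1 cells splice Xbp1 as they attach and spread, most strongly about six hours after plating, and take up to a day to settle. Seeding and treating on the same day would raise the control and might obscure a small peroxide response.

Here, the cells went down on Monday and were treated on Wednesday. That is about two days, comfortably beyond recovery, and they were still subconfluent. The trypsin does not alter that conclusion. The water wells are a proper baseline, so I have no reason to reseed, run a recovery time course or apply a correction. I can do the ordinary comparison.

1. I will check RNA quality and reverse transcribe equal amounts from all samples, including a control without reverse transcriptase.
2. I will amplify with primers flanking the 26-nucleotide intron, keeping cycle numbers identical and including a reaction without template.
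3. I will separate the products on a gel that resolves the small size difference, with each week's samples in neighboring lanes, and take an unsaturated image.
4. After subtracting local gel background, I will calculate S/(S + U) for each lane, where S is the spliced intensity and U is the unspliced intensity.
5. I will confirm that DTT produced strong splicing. Without that, an unchanged peroxide lane would be hard to interpret.
6. I will compare peroxide with water within each week, treating the three weeks as the independent replicates, and estimate the mean difference with its uncertainty.

The figure will show the individual fractions, including controls, with fold changes alongside. Its legend will state the plate type and time since seeding. If peroxide consistently raises the fraction, I will read that as IRE1 activation by the treatment. If it does not, I will report no detectable induction at this dose and duration.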